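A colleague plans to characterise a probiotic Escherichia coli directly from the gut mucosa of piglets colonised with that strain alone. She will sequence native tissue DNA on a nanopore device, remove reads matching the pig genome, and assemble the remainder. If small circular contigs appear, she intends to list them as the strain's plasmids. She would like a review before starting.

A quick plasmid list could include pieces of pig. Reads can miss the host reference and still come from the host. In native nanopore data from Shigella flexneri in cultured human cells, assembling every such read produces false plasmids from human repeats, whereas assembling only the Dam-methylated ones recovers the real plasmids. E. coli also has Dam methyltransferase, and pigs lack it. The gain isn't established for this bacterium, host or tissue, but selection is the first thing she should try.

She should basecall with a 6-methyladenine model matched to her flow cell and preserve the modification tags. After subtracting pig reads, she should pick out those carrying the modification at one or more Dam recognition sites. She should then build two assemblies, one from this subset and one from all non-pig reads, holding her normal quality filter and assembler settings constant.

If the subset yields fewer pig-repeat contigs and a less complicated graph while preserving the bacterial sequence, she should draw her plasmid list from it.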